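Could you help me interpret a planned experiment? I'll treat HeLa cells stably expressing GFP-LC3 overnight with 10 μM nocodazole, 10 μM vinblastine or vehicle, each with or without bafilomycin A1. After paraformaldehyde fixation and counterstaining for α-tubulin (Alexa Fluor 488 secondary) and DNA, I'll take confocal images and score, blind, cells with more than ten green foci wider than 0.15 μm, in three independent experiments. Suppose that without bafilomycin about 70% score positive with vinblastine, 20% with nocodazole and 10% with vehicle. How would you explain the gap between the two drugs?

Before reaching for autophagy biology, consider what is green in these cells. GFP and Alexa Fluor 488 have nearly identical excitation and emission, and GFP survives paraformaldehyde fixation. An ordinary confocal channel will therefore show LC3 and tubulin together.

That matters because the drugs leave tubulin in very different states. Nocodazole at 10 μM depolymerises microtubules into a mostly diffuse pool. Vinblastine at 10 μM also removes microtubules, but packs tubulin into paracrystals, which stain brightly and are often micrometres long. Small ones, and larger ones cut across by the optical section, will look like foci. Your 0.15 μm cutoff is below ordinary confocal resolution, so it excludes essentially nothing. To create the gap, these bodies need only push half the cells past ten foci, which is quite plausible after overnight treatment. Blinding won't help, and bafilomycin won't identify which objects contain tubulin.

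There could also be a real difference, since vinblastine can cause autophagosomes to accumulate. However, your counts cannot separate that from paracrystals, and diffuse green tubulin could also hide real puncta in the nocodazole cells. Both drugs will arrest many cells in mitosis, which complicates scoring, but that shared effect is less likely to explain such a large gap.

My leading explanation would be that vinblastine-induced tubulin paracrystals are being counted as LC3 foci, so I wouldn't read 70% versus 20% as a difference in autophagosome formation or clearance. Switch the tubulin secondary to Alexa Fluor 647 and score GFP puncta separately, checking whether they coincide with paracrystals. Vinblastine-treated parental HeLa cells, stained by your original protocol, would show directly how many positives arise without GFP-LC3. If a gap survives the change, use the bafilomycin pairs and an LC3-II blot to distinguish increased formation from reduced degradation.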